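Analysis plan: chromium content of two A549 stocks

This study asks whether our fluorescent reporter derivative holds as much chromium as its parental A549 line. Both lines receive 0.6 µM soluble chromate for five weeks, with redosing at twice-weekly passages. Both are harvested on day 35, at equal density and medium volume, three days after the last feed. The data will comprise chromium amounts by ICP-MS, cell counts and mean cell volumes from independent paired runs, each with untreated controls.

Chromium in continuously exposed, passaged A549 cells can settle at roughly a third of its 24 h level. That matters when a first-day reading is used to predict a chronic burden or choose a matching acute dose. Here both lines are measured directly after the same five weeks, so nothing is projected across durations and the ordinary comparison applies.

We will divide chromium amount by total cell volume, subtract untreated background, and calculate the reporter-to-parent ratio for each run. We will report the geometric mean ratio with its 95% confidence interval.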